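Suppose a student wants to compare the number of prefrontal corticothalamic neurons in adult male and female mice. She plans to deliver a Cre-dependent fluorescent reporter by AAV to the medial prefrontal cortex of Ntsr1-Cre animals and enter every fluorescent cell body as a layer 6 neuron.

1. What might she actually count?

Labs' findings diverge: mostly layer 6 corticothalamic neurons in mice listed as GN209, but accumbens-projecting layer 5a neurons, without layer 6, in GN220.

2. Is identifying her founder enough?

No, since something else could underlie the difference. She should also inject two or three mice, immunostain the reporter and layer markers, count cells by layer, and inspect both accumbens and mediodorsal thalamus.

3. Which mice should she then use?

She should keep hers if layer 6 and thalamic labeling predominate. If layer 6 is missed, she should adopt FoxP2-Cre, validated likewise.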